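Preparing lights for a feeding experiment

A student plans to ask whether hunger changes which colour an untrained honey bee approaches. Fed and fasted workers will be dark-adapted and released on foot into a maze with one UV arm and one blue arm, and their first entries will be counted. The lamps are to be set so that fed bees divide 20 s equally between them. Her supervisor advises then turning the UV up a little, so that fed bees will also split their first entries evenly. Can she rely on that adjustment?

No. Brightening UV is the sensible first attempt, but it has not been shown to balance first entries. The problem it addresses is real: when walking honey bees give UV and blue equal time, about two thirds go to blue first, and UV makes up the difference later in the trial.

The student should therefore calibrate on the quantity she will count. Holding blue constant, she should offer several UV intensities, each to a separate group of fed bees, and plot the fraction entering UV first. She should then retest the setting nearest one half in fresh bees, allowing 70 to 100 to detect a remaining 2:1 split. Occupancy needs its own second-by-second plot, because brighter UV may leave bees spending excess time there.

If the even split holds, she should adopt that setting for first entries. If no setting delivers it, she should keep one fixed ratio and accept an uneven baseline. In both cases, she should measure the effect of hunger as the difference between fasted and fed bees with identical light exposure.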